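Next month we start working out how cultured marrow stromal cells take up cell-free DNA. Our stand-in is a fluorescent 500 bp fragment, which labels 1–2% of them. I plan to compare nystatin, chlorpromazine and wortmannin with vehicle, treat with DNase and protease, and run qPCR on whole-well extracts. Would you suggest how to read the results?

Whole-well qPCR sums every cell, so slight entry into the unlabeled majority can swamp real inhibition. Some inhibitors increase stripped signals manyfold in tumor cultures with rare uptake, which justifies checking yours.

Expose cells to probe and impermeant dye together, then compare drugs with vehicle by cytometry. Should dye-positive cells carry substantial probe, first try gentler doses, different inhibitors or sorting intact cells. Otherwise proceed, but if labeling or qPCR increases, strip and image dye-excluding cells to locate the probe. Count any large, unexplained increase as leaving that pathway untested.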